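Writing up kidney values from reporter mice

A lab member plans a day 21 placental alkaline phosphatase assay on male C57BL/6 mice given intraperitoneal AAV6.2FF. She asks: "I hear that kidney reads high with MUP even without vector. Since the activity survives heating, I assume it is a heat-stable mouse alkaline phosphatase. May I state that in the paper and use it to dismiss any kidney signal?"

No. Kidney homogenates from these mice do retain high activity unrelated to the reporter after an hour at 65 °C and with L-homoarginine present. Your enzyme is only a candidate, however, because partial suppression of the usual kidney phosphatase would also fit.

1. Run vehicle and treated kidneys together. Real expression could lie on top of the background, and neither buffer nor another organ supplies the right baseline.

2. Stain a paraformaldehyde-fixed piece of each kidney with nitroblue tetrazolium and X-Phos, beside vehicle kidney and a positive tissue. This gives evidence independent of the homogenate.

3. Accept expression only when activity exceeds vehicle and staining or reporter mRNA concurs, since a high slope alone cannot identify its source.

4. If the groups are similarly high and unstained, omit kidney from quantitative comparisons and report the stain. Avoid claiming zero expression, because a weak signal could be missed.

5. For that outcome, keep to what the controls support and write, "Kidney was excluded because vehicle samples contained comparable activity of unidentified origin."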